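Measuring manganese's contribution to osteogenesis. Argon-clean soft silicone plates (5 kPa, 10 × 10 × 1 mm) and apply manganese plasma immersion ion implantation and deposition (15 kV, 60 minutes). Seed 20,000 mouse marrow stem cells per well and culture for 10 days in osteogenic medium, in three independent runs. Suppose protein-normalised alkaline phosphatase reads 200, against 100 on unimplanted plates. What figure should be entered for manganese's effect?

The subtraction gives me 100 units, or a doubling, but that belongs to manganese only if the plates otherwise match. If the figure proved wrong despite three consistent runs, I would look back at the implantation, which the control plates never experience.

These plates are 5 kPa silicone. An hour of ion bombardment at 15 kV will break and crosslink the polymer, strip out methyl groups and leave a stiff, silica-like skin, often wrinkled or cracked. The skin may be only around a hundred nanometres thick, but its modulus can be orders of magnitude above that of the material beneath, enough to change what a cell pulls against. A bulk stiffness measurement could miss it. Wettability and protein adsorption will also change, and a brief argon clean would not reproduce that dose.

Could this account for a doubling? I think it could. Marrow stem cells attach and spread poorly on soft, hydrophobic silicone, and a stiffer, more adhesive surface favours spreading and osteogenic differentiation. Normalising to protein corrects roughly for cell quantity, but leaves that change in differentiation intact. Manganese may contribute too, but I cannot separate its share.

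I would enter no figure for manganese itself, and record a twofold increase (+100 units) for the whole implantation treatment. To isolate manganese, I would add argon-implanted plates, adjusted to match surface stiffness by nanoindentation, roughness and contact angle, and compare the manganese plates against those. Adding soluble manganese to the matched plates at the measured release concentration would test whether released ions explain any remaining difference.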